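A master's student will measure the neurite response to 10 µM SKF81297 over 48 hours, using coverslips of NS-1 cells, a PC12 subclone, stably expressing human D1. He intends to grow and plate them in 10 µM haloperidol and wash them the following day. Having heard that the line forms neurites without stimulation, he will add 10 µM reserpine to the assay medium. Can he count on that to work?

**1. Will reserpine give him a measurable agonist response?**

Yes. This line forms neurites on its own because dopamine from the cells acts on the introduced D1 receptor. At 10 µM, reserpine depletes that dopamine and inhibits the growth. The receptor remains responsive, and 10 µM SKF81297 restores outgrowth within 48 hours. His cells, doses and timing all fit.

**2. Would the haloperidol treatment be enough by itself?**

No. It is one acceptable way to maintain the cultures, but they extend neurites spontaneously once it is removed. A simple comparison of agonist with vehicle would then set one stimulated culture against another. He should still make the wash thorough, since any antagonist that lingers may reduce the effect of SKF81297.

**3. Which coverslips does he need, and what should he report?**

He needs untreated parental cells, untreated D1 cells, D1 cells in reserpine plus vehicle, and D1 cells in reserpine plus SKF81297. The first three show the extent of spontaneous growth and how much remains under reserpine. He should report the difference between the last two as the agonist response.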